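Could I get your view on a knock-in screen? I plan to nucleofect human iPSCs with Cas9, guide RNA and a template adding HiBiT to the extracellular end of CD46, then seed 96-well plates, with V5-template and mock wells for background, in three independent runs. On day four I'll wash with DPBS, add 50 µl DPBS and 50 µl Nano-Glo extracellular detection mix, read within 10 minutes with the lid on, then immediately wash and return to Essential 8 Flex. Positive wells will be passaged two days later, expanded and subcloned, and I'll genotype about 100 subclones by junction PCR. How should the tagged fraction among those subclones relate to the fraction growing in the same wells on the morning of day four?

I need to ask whether anything between that morning and genotyping treats tagged cells differently from their untagged neighbours, since losing both equally leaves the fraction unchanged.

My first thought is the read itself. iPSCs dislike saline and cooling, calcium-free DPBS loosens colonies, and furimazine can be toxic with prolonged exposure. But these are attached colonies, exposed for roughly ten minutes to diluted reagent, then fed and given two days to recover. I'd expect some cell loss, largely indifferent to genotype. To scramble the fraction, it would have to reduce each well to a few surviving colonies, which seems unlikely with gentle washing.

Could the chemistry single out tagged cells? Only they assemble luciferase, but the reaction happens outside the membrane, its light is far too weak to do plausible harm, and the substrate is promptly washed away. Bound LgBiT will disappear through turnover and division.

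Then I wonder about expansion. Halving a small tagged fraction over ten doublings would take a disadvantage of roughly 7% per doubling. I see little reason for an eleven-residue tag on CD46 to cost that much, particularly in serum-free medium where its complement protection isn't needed.

So I expect the tagged fraction among the subclones to be about the same as the fraction growing in those same wells on the morning of day four, weighted by how many subclones each well contributes. Choosing bright wells enriches relative to the whole plate, but the read neither purifies nor depletes tagged cells within a well. If the chosen wells were 10% tagged, I'd expect about ten junction-positive clones per hundred, with roughly 4 to 16 from sampling alone.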